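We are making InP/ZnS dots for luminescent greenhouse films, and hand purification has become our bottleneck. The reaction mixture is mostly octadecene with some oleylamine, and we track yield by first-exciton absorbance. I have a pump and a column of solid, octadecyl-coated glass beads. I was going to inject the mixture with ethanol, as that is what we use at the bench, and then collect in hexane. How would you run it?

Load with methanol, and save ethanol for last. Methanol leaves your oil undissolved, so it can spread across the beads and anchor the dots, whereas particles precipitated by ethanol tend to wash through. Measure the volume that flushes out 99.5% of a dye pulse. Once the dots are captured, rinse with twice that volume of methanol, then half that volume of ethanol, cutting it short if the outlet glows. Collect in hexane. This is plausible but untested for InP, so first shake a sample with methanol and beads, and check under ultraviolet light that the beads become coated.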